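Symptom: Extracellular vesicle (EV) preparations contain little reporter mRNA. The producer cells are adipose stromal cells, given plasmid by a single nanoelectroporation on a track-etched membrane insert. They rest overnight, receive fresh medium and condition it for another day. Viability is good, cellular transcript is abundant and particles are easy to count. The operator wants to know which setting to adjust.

Likely cause: Collection starts too late. Vesicle mRNA can reach its maximum about 8 hours after the pulse, as early as cellular mRNA and roughly 4 hours ahead of particle release. It then declines steeply despite strong expression. The overnight medium may therefore hold most of the product.

Remedy: Leave the pulse settings alone until you have checked the timing.

1. Begin collecting immediately after poration, exchanging the medium every 4 hours for 32 hours. Include untreated inserts and inserts pulsed with buffer.
2. Recover small EVs by size exclusion and count the particles in each fraction (N).
3. Quantify copies (M) in DNase-treated RNA with a synthetic mRNA standard curve.
4. Calculate yield, ΣM, and pooled loading, ΣM/ΣN, at each endpoint. End production before the fractions that mainly add particles. Try 0–16 hours first, or stop at 8–12 for richer vesicles.

Verification: Omit reverse transcriptase to test early fractions for plasmid carryover. Confirm full-length transcript and protein production in recipient cells. These hours are not established across devices, so repeat the series whenever the insert or pulse changes.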